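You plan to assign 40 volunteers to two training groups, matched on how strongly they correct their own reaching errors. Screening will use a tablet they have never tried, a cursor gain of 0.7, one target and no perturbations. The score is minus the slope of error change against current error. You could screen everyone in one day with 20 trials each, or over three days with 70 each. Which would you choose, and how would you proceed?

Model answer. Each score pools trials from a person whose behaviour is changing as the task becomes familiar. Pooling unlike contributions conceals their separate properties. A visual neuron's response to flickering bars, for example, sums many overlapping inputs and hides their individual shapes, which must be mapped one by one.

The contributions here are learning the gain and correcting self-generated error. Learning produces large errors of one sign, which dominate the fit and depress the score. A 20-trial screen therefore risks matching the groups on how wrong their first guesses were. Even a fit to all 70 trials carries this bias.

Choose 70 trials, because that leaves room to score each volunteer's steady state alone. To locate it, fit a bisquare-weighted mean to the final ten signed errors, then to the final eleven, and so on back to the start. Select the window with the narrowest 95% confidence interval. Plot it, since the procedure returns a window even for someone who never settled. If the errors are level and near zero, fit the slope robustly within it, including an intercept, and match the groups on that score.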